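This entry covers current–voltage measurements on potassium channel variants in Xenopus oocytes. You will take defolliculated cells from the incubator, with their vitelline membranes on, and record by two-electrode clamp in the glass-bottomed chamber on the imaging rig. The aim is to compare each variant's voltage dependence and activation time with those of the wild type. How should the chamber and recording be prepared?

1. Rinse the uncoated chamber and fill it with recording saline. Polyethylenimine coating is needed when imaging voltage responses from a peeled oocyte's underside, which clamps slowly against bare glass. Here the vitelline membrane is intact, so no bare plasma membrane rests on the chamber floor.
2. Place the oocyte in the bath and zero both electrodes before impaling it. An uncorrected offset would shift the apparent voltage dependence.
3. Impale the cell and let it recover. Discard cells with a large or growing leak, which distorts the currents.
4. Adjust the gain until voltage settles promptly without ringing. Leave the capacitive transient out of kinetic fits, since the voltage is still changing then.
5. Apply the same step series at the same temperature to every variant, allowing recovery between pulses. This keeps the comparison fair.
6. Record uninjected cells from the same batch to identify endogenous currents.
7. Accept stable recordings in which the measured voltage follows the command, analyze them as usual and keep using the uncoated chamber.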